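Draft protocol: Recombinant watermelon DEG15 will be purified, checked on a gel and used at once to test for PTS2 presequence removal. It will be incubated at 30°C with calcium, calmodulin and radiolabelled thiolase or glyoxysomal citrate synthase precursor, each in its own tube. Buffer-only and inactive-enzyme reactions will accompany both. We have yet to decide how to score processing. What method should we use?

Comments: Self-digestion during storage is no concern with enzyme used immediately. Scoring by product size, though, assumes that only the specific activity can make that size. This breaks down when a junction is so vulnerable that general proteases cut it correctly, as happens with malate dehydrogenase precursor in vitro.

That false positive needs a permissive substrate, and these tubes contain none. DEG15 with only general protease activity does not mature either of your precursors, so the ordinary size comparison will serve.

1. Sample the reactions after three hours and overnight.
2. Separate them by SDS-PAGE beside mature size markers, and image the label.
3. Score the batch positive if both precursors give discrete mature-sized bands absent from your controls.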